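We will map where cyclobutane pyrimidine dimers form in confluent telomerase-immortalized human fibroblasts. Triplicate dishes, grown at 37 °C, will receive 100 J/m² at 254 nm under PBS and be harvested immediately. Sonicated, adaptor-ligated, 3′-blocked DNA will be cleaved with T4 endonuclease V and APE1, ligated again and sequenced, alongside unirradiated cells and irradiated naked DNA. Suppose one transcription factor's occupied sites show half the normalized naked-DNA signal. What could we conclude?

The obvious reading is that dimers form about half as readily at these sites in cells as in the same sequence stripped of protein. A bound factor could do this by holding adjacent pyrimidines at a distance or twist unfavorable for dimerization.

Preferential repair before extraction could also lower the signal, but it would have to remove half the dimers at these sites in the few minutes between irradiation and lysis. Human fibroblasts take many hours to clear half their dimers, and 100 J/m² produces far more lesions than excision repair can handle quickly. Bound factors also tend to obstruct repair, which would raise the relative signal. With immediate harvest, repair is much too slow to explain a twofold drop.

The formation reading therefore holds. Provided the triplicates agree and unirradiated background is low, we will conclude that the occupied sites form roughly half as many dimers, relative to the rest of the genome, as their sequence predicts, consistent with protection by the bound factor or its complex.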